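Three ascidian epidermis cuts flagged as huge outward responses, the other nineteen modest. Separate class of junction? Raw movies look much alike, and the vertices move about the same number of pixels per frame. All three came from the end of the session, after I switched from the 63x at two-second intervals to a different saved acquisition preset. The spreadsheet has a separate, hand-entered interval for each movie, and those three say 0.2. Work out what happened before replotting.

Most likely the interval was entered wrongly, with 0.2 typed for 2 seconds. That would inflate velocity tenfold despite similar movement per frame, and there is no good evidence yet for a separate class of junction.

The preset could really have run at 0.2 seconds, though, so check before correcting. Open the three original files and one earlier movie in the acquisition software or Fiji's Bio-Formats importer, and read the actual frame timestamps. Check the pixel size too, since the preset may have changed the objective, zoom or binning. Then recalculate velocity as pixels per frame times microns per pixel, divided by seconds per frame.

If the timestamps say two seconds, fix the entries and see whether the three join the rest. If the pixel size differs, correct that as well. If 0.2 is real, faster sampling may have caught early recoil that the slower movies averaged away, so compare all 22 over the same first two seconds. Only a difference surviving that deserves a biological follow-up, with both presets alternated in one session.

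If the metadata are missing, inspect the saved preset and time a test acquisition, leaving the three flagged as unverified until then. Check the other nineteen entries while you're there, and import calibration directly from the files in future.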